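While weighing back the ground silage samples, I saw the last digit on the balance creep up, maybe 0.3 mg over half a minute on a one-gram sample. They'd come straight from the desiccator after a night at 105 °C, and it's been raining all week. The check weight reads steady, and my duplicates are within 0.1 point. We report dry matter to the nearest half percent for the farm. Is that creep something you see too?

That creep is normal, and your results are fine. Oven-dry ground silage starts taking up moisture as soon as it leaves the desiccator, and it does so faster in a rainy week. The steady check weight indicates that the balance is behaving.

On a one-gram sample, 0.3 mg amounts to 0.03 percentage points of dry matter. That's smaller than the 0.1 point your duplicates agree within, and far below the half percent you report to, so there's nothing to redry or correct.

A few habits will keep it that small:

1. Take out one dish at a time and close the desiccator in between, since the last samples in a batch get the most exposure to room air.
2. Record the first settled reading, at about the same delay each time. Waiting for the last digit to stop only lets the sample gain more water.
3. Let the dishes cool to room temperature in the desiccator, usually 30 to 45 minutes, and weigh them soon afterward.
4. Regenerate the desiccant when its indicator starts to turn, which happens sooner in wet weather.

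It would take about 2.5 mg of uptake to shift a result by a quarter of a point. If you ever see gains approaching that, switch to lidded dishes and weigh them closed. For this batch, report the numbers as they stand.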